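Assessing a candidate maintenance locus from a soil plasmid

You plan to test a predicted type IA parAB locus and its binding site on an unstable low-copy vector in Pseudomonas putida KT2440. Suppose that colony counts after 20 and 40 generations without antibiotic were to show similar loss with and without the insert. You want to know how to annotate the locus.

Hold off on writing "inactive". On mini-RK2 in E. coli, the functional RA3 cassette between lac operators looks just as ineffective until backbone lacIq raises retention severalfold. Whether your locus and host need this is unknown, but try it before giving up.

Reclone the entire locus between symmetric lac operators on a lacIq backbone. Repeat the passages in P. putida without IPTG, confirming that the matched empty vector is rapidly lost there. If the locus improves retention, annotate it as stabilizing. Otherwise, report no detectable stabilization in this host and vector.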